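When does finding something at a place show that it belongs there? Colonies grown from a ground-up lymph node seem to prove that bacteria entered its immune tissue. But the dissected node includes a capsule and vessels where bacteria lodge. Stained sections are needed to assign each bacterium to a compartment.

In flow chambers, loose bacteria settle and are stained along with the attached biofilm, flattering a mutant that barely sticks. A stronger flush clears them. In both cases, the measurement takes in the surroundings and so overstates membership.

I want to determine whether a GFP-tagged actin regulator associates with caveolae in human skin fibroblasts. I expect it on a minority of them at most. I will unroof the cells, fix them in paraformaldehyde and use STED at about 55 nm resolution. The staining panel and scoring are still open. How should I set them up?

My resolution is about half a caveola's width, so each spot will include a margin of whatever lies next door. Material in such a margin is credited to the center, which matters most when true positives are few. Caveolae often abut clathrin coats, whose rim proteins would be my capsule bacteria or loose cells. With two colors I could invent a caveolar subset. Randomization erases the adjacency and a uniform membrane label lacks it, so neither would warn me.

Washing won't remove an anchored neighbor, so I'll follow the lymph node approach and label compartments. One sample gets an Atto647N anti-GFP nanobody, caveolin1 in Alexa594 and clathrin in Alexa488. A true subset partner and a clathrin protein can each give about 20%, so I'll score every caveola for signal within 75 nm of its center. Then I'll split them at 100–150 nm from clathrin, varying that unvalidated distance. I'll require signal that persists away from clathrin and exceeds both chance and dynamin2 imaged in parallel.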